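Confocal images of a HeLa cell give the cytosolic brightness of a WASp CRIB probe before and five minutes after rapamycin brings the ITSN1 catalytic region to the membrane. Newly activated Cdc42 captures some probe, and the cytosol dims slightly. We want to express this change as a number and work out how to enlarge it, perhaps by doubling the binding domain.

Let membrane-bound fractions be b before stimulation and a afterward. With total probe conserved, background-corrected cytosolic intensity tracks the unbound fraction, so percent depletion is:

100 × (1 − after/before) = 100 × (a − b)/(1 − b).

At fixed a, raising b shrinks the response. Directly repeated WASp CRIBs raise b even with a weak promoter, although the evidence is qualitative, from one construct.

Therefore, separate the domains with the fluorescent protein, or fuse one to dimericTomato. Both partly prevent prelocalization and outperform a single domain. Check for resting rims against free fluorescent protein before comparing depletion.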